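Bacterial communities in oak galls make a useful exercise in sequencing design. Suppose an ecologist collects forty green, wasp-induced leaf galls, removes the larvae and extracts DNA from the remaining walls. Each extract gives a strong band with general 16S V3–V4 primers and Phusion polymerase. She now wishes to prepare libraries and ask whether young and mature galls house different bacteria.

Those bands probably consist largely of organelle products. A reverse primer with one chloroplast mismatch at its 3′ terminus can nearly abolish the chloroplast contribution, without blockers. However, proofreading enzymes such as Phusion should be expected to excise that base and restore amplification. The primer should therefore carry a phosphorothioate bond between its final two bases from the first order, unless non-proofreading Taq is used.

Select the terminal base by aligning oak organelle genes with bacterial references. Check bacterial coverage with no mismatches permitted in the final five positions, since Cyanobacteria and parts of other phyla may be lost. An absent mismatch or an unacceptable loss calls for another method.

Experience varies among laboratories, and unexplained success without protection is no basis for a design. Sequence several extracts with each primer version, tally both organelles and bacteria separately, and require chloroplast to almost vanish. Grapevine galls passing this check may provisionally yield 30–90% bacterial reads, with mitochondria supplying most of the rest. For oak, budget from the lowest bacterial fraction in the pilot.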